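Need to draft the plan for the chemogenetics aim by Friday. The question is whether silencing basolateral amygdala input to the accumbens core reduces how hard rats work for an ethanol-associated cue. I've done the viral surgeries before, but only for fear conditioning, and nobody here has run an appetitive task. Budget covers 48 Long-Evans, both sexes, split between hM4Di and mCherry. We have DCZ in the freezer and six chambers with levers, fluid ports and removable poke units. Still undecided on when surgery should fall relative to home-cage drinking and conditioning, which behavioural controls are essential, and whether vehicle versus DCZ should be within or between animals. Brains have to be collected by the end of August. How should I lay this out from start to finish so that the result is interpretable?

I would operate between drinking and conditioning, then establish a new response for the cue before silencing. Allow 17 weeks, starting by early April to leave some slack.

1. In weeks 1 to 6, acclimatise, then give intermittent 15% ethanol. Balance virus groups by sex and intake. Pilot the task on spare rats, including unpaired controls to establish that responding depends on pairing. Preference for an ethanol cue may appear only after the first test, and only in rats that engage the cue (sign-trackers). This may not hold everywhere, so check over about four daily pilot tests.
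2. In weeks 7 to 9, inject virus, implant core cannulae and allow recovery. Systemic DCZ is pathway selective only with retrograde Cre in core and Cre-dependent hM4Di in amygdala, an easier alternative that also inhibits collaterals.
3. In weeks 10 to 14, restore drinking, then run about 20 sessions of 12 trials, pairing a 10-second lever cue with 0.2 ml ethanol. Keep pokes out, record sign-tracking, confirm consumption and habituate to infusions.
4. In weeks 15 and 16, install the pokes for 30-minute tests, with one producing only the cue. Run drug-free sessions until the day preference emerged in your pilot, then dose promptly, since it can fade. Give vehicle and DCZ within animals, counterbalanced 48 hours apart with retraining between, since splitting leaves only 12 per cell before losses. Pilot the local dose, or use 0.1 mg/kg systemically.
5. In week 17, test locomotion under DCZ, perfuse and verify expression and placements.

The essential controls are DCZ in mCherry rats and the inactive poke. Your key result is the virus by drug by poke interaction, with test order included because preference can grow or extinguish.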